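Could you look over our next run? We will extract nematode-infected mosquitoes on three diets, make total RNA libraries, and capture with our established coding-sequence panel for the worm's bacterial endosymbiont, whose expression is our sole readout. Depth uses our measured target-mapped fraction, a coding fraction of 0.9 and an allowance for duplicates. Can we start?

You're trusting capture alone to leave the bulk RNA behind, and that trust can be misplaced when a yield is transferred between kinds of target. For a nematode, unexplained rRNA carryover can leave only 20-30% of mapped reads countable, against about half with poly(A) selection. Results differ across labs, so check that if you ever profile the worm.

That shortfall concerns eukaryotic targets, though, and you are counting only the endosymbiont. Its capture from total RNA gives about 90% coding reads with very little rRNA, just as you assume. Poly(A) selection would discard most of the bacterial messages you want. Go ahead with total RNA at the depth you've calculated.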